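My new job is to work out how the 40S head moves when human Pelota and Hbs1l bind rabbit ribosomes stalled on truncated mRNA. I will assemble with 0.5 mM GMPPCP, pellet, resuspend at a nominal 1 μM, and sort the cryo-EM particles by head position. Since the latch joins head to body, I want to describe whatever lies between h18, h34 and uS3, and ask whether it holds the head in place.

I need to identify anything in that gap before I give it a role. Yeast would suggest the Hbs1 N-terminal domain, which would make an appealing wedge. However, maps of the mammalian complex lack that contact and do not show the Hbs1l extension.

My first task is therefore a table of reagents at their highest concentrations. The final 1 μM would have me dismiss GMPPCP, but the ribosomes will see 0.5 mM, and this preparation can leave GMPPCP-shaped density at the latch. That rests on informal observation, so I will judge it against my own map.

I will trace Pelota's β3′-β4′ loop and then dock GMPPCP into any compact remainder. My factor-free classes won't serve as a control, because they share the nucleotide exposure and lack the proteins. I would need a vacant-channel map with both factors and no GMPPCP, filtered to the same resolution. Making one costs a dataset and could lose Hbs1l, and measuring head rotation doesn't depend on it.

If GMPPCP fits, I will report a probable reconstitution artifact from assembly at 0.5 mM and keep it out of my explanation of head movement.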